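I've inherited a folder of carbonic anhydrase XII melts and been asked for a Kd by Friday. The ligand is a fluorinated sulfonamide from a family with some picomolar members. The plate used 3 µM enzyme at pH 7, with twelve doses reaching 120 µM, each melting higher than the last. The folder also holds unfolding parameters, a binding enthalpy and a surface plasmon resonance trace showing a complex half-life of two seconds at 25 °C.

A two-second half-life means this ligand exchanges quickly compared with a heating ramp. I'd worry if Tm jumped at one equivalent and then went flat, as it can for picomolar compounds suspected of letting go too slowly. Then fitting everything would exaggerate Kd, and I'd anchor at the first saturated dose.

But this complex has time to equilibrate, and Tm duly increases long after saturation. I'll put all twelve doses and the ligand-free control into the standard depletion fit, fix the supplied thermodynamic parameters, and report Kd with its pH and reference temperature.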